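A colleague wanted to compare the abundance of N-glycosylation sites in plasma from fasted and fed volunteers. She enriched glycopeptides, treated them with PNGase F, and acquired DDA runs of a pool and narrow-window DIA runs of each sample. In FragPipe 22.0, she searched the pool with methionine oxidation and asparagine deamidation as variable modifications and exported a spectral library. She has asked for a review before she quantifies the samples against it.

Go ahead and quantify with this library at the usual 1% false discovery rate. FragPipe 22.0 libraries become incomplete when peptides carry intact glycans, because the default glyco-N-DIA export discards compositions without UniMod identifiers. That can remove nearly half the identifications and makes a direct DIA search in Byonic worthwhile. Here, however, PNGase F released the glycans, leaving deamidation at the formerly occupied sites. Deamidation and oxidation both have UniMod identifiers, so her peptides will pass through the export. She needs neither a library repair nor a second search engine.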